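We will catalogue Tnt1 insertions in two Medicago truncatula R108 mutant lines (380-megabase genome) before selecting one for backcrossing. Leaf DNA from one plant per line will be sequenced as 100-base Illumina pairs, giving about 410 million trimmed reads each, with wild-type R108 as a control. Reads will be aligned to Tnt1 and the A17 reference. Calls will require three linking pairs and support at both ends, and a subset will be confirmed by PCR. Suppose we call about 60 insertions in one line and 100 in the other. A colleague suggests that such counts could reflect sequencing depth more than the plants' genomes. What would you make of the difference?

This method detects an insertion through read pairs with one mate in Tnt1 and the other in flanking plant DNA. The number of calls rises with depth only while some junctions have too few pairs to pass the threshold. Once nearly all pass, extra reads simply add support to the same sites.

Here, 410 million reads of 100 bases over 380 megabases give roughly 108-fold coverage per line, or 54-fold for the chromosome carrying a heterozygous insertion. With ordinary fragment sizes, each end of such an insertion should be spanned by some tens of pairs, far above the three required. Even regions with severalfold lower coverage would usually pass. For depth to explain the gap, one library would have to miss about 40% of its insertions while an equally deep library found them, which is implausible at this coverage.

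Some insertions in repeats or in R108 sequence absent from A17 will go unplaced, but the lines share the same background and pipeline, so both should lose a broadly similar fraction.

I would accept the difference as real: the second plant carries about 40 more mappable insertions than the first. Both counts are reasonable for Tnt1 lines, which accumulate differing numbers of copies during tissue culture. Complete the planned PCR confirmation and, if both lines carry a suitable allele, backcross the one with 60, since it has fewer background insertions to segregate away.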